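How can a perfect cell count give the wrong density? When a retina is dissected and laid flat, some of its edge is lost. Cells are sparse there, so the remaining tissue looks more crowded than the whole retina was. Mounts that lose different amounts of edge can differ on paper without differing in life.

More generally, whenever preparation removes a distinctive part of a specimen, the measurement describes the survivors, and specimens may change rank.

**Exercise**

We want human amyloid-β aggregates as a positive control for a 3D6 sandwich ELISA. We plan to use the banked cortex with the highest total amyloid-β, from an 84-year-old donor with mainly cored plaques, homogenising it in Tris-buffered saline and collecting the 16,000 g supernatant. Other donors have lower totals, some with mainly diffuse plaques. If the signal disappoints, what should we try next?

**Solution**

The pellet corresponds to the lost retinal edge, except that it is rich in target. Dense cores should mostly end up there, so seeking another heavily cored sample could waste more tissue while better sources are overlooked.

In aged mice, a line with rapidly aggregating peptide and loose deposits gives the strongest signal at 16,000 g, despite less total amyloid-β and fewer small oligomers. Homogenisation probably frees pieces of diffuse plaque that escape sedimentation. At 100,000 g, that line comes last.

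Human tissue may behave differently, so test it. Extract a diffuse-plaque sample beside the original, both at 1:5 with one hour at 16,000 g. Spin part of each supernatant at 100,000 g and assay dilution series of all four. If the suspicion holds, the diffuse sample should lead only at the lower force. Choose the donor at the force you will actually use.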